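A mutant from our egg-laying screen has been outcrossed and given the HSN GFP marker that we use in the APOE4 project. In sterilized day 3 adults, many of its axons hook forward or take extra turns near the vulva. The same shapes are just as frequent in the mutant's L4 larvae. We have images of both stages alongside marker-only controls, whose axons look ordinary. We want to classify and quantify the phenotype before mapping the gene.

The usual approach is to score misrouted axons as a developmental guidance defect, and its flaw is that an adult image cannot show when a bend appeared. That matters in APOE4 worms, where axons are nearly all normal at L4 and acquire similar shapes during adulthood. This mutant already has its full frequency of abnormal paths at L4. There is no adult increase to explain, so proceed with ordinary guidance scoring.

1. Use the L4 images for the main comparison, matching animals by vulval shape. This stage is close to the time of outgrowth, and matching keeps a delay from being mistaken for misrouting. Any further larvae can be imaged without FUdR, since they contain no embryos.

2. Review the controls, then hide the genotype labels. A normal axon can head directly ventrally or travel anteriorly before turning ventrally, and rejecting either would inflate the count.

3. Classify each axon by its initial direction, any extra turns, and whether it reaches the ventral nerve cord. These categories help narrow down which part of pathfinding fails.

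4. Divide misrouted axons by scored axons, taking one neuron per animal to keep observations independent. Compare mutant and control by chi-squared test, or by Fisher's exact test if expected counts are small.

5. Measure soma distance from the vulva and nerve cord. The HSNs migrate during development, so displacement would suggest that cell positioning is affected too.

6. Score egg retention and internal hatching in fertile siblings. This checks that the behavior selected in the screen has stayed with the anatomical defect through outcrossing.

7. Report a developmental HSN guidance defect that persists into adulthood, because that is what the timing supports. Use L4 misrouting to follow the mutation during mapping, since aging the animals would add time without improving detection.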